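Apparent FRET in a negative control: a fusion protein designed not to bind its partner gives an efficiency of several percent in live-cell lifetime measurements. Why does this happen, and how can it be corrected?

The usual cause is bystander FRET, where crowding brings donors and acceptors together by chance, especially in membranes. Plot efficiency against acceptor intensity per cell to distinguish the possibilities.

- A roughly linear rise from zero suggests crowding. Lower expression and compare samples at matched acceptor levels.
- A saturating curve suggests residual binding or tag dimerization. Use monomeric tags (A206K for GFP derivatives) and compare with an unrelated protein in the same compartment.
- A constant offset suggests a mismatched reference. Measure the same donor fusion alone, in the same medium and at the same temperature. If the donor carries the nonbinding mutation, use that mutant as the reference. Even a distant substitution may shift the tag's lifetime, and a shorter baseline reads as FRET.

If mainly dim cells show short lifetimes, suspect autofluorescence and set an intensity threshold using untransfected cells. Treat whatever remains as your baseline, and count only FRET above it as evidence of binding.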